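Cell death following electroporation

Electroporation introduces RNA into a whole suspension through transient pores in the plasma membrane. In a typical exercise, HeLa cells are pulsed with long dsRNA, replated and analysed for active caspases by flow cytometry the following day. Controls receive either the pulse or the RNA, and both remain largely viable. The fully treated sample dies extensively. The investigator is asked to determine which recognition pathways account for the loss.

Entry through pores does not exclude endosomal recognition. The RNA-only control survives because cFLIP restrains caspase 8, a safeguard lost when PKR blocks translation. Sample wild-type, PKR-null, TRIF-null and doubly deficient cultures repeatedly between 3 and 24 hours, since next-day readings can obscure partial protection. Include a six-hour pretreatment with 20 mM ammonium chloride to neutralise endosomes. Crucially, compare selective PKR activation, external RNA and their combination. Cooperation is indicated when the combined surviving fraction falls below the product of the individual fractions, and TRIF deletion abolishes the difference.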